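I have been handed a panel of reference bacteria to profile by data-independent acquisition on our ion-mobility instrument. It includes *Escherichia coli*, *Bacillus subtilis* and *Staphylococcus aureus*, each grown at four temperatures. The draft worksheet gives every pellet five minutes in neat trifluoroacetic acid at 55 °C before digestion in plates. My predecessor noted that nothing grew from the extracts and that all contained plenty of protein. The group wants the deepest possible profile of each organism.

Most people would run the whole panel in acid, reasoning that what works for one Gram-positive organism will work for another. But success with *Bacillus* does not carry over to *S. aureus*, where I could get only a third or so of the peptides that bead-beating would give. Dead cells and a normal protein assay are both compatible with that loss. Changing the acquisition mode cannot recover material missing from the digest.

I will therefore plan on beads for *S. aureus* and let identifications decide.

1. I split one culture into six pellets of about 2 OD units.
2. Three get 50 µL of TFA for 5 minutes at 55 °C, then 450 µL of 2 M Tris base.
3. Three get 500 µL of 2% SDS and 10 minutes at 95 °C. I beat these with 0.1 mm silica beads for three 45-second cycles at 6.5 m/s, resting 90 seconds between cycles, then keep the supernatant after 5 minutes at 10,000 × g.
4. I bind 20 µg of each extract to 150 µg of SP3 beads in 70% ethanol, washing three times with 80% ethanol and once with acetonitrile.
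5. I reduce, alkylate and digest overnight at 37 °C with 1:50 trypsin.
6. I acquire equal peptide loads identically and turn off match-between-runs, so that good runs cannot lend identifications to poor ones.
7. I compare fully cleaved peptides, coefficients of variation and coverage, meaning proteins with at least two peptides divided by protein-coding genes. TFA stays only if its depth is comparable.

The evidence for the gap is narrow, and our strain or growth conditions may shift it. I will not simply heat harder, since exceeding 2 minutes at 85 °C hydrolyses proteins substantially. Any altered acid treatment needs an unspecific search showing that about 94% or more of peptides remain tryptic. Inactivation gets its own check, especially if I bead-beat *Bacillus*, whose spores can survive.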